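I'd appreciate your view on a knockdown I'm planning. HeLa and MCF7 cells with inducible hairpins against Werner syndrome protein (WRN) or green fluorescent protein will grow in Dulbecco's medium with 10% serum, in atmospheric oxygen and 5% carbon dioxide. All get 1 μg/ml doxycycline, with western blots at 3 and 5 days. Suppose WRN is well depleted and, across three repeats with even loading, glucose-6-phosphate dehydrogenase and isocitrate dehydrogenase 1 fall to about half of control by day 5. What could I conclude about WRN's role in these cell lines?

Both enzymes supply cytosolic NADPH, so the oxygen level deserves consideration. Incubator air contains about 18 to 19% oxygen, whereas solid tumours often experience a few percent or less. The extra oxidative load could influence how cells respond to losing WRN. However, the control cells share that atmosphere, so oxygen alone cannot produce a twofold difference between the groups. It could modify the size of the WRN effect, but that would still be a real effect in these cultures. Oxygen would change the answer only if the claim were extended to tumours.

The knockdown system is a second possible source of error. Doxycycline can affect mitochondrial metabolism, but all cells receive the same dose, and the GFP hairpin controls for induction and general hairpin expression. A sequence-specific off-target effect is not covered by that control, and would recur in both lines if they shared one hairpin. Direct off-target silencing of both enzymes is unlikely, although an indirect effect remains possible. Agreement between two WRN sequences, or rescue with hairpin-resistant WRN, would secure the attribution.

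WRN depletion may also slow proliferation, and metabolic enzyme levels can follow growth state. This could plausibly contribute by day 5, but it would be a route by which WRN loss lowers the enzymes, so it limits claims about mechanism without undoing the observation. A decline at day 3, ahead of any slowing, would favour a closer link.

The supported conclusion is that WRN is needed, directly or indirectly, to maintain normal protein levels of glucose-6-phosphate dehydrogenase and isocitrate dehydrogenase 1 in HeLa and MCF7 cells under standard culture conditions. This suggests a role in supporting NADPH production and redox balance. The blots alone would not show that NADPH actually falls, that WRN regulates these genes directly, or that the same response occurs in tumours.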